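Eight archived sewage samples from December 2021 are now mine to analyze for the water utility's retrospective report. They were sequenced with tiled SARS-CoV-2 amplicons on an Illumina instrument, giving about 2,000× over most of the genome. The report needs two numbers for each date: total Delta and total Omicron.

Most people would reach for Freyja's lineage barcodes, and so will I. I'd hesitate if I were splitting a parent from its child, because extra mutations in circulating genomes can push abundance between near neighbors at any depth. That would justify fitting haplotypes from the full tree before summing.

But Delta and Omicron differ at dozens of sites, and any shuffling among sublineages within either disappears in its total. I'll trim primers, call allele frequencies, demix with barcodes covering that month, and report both sums with bootstrap intervals.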